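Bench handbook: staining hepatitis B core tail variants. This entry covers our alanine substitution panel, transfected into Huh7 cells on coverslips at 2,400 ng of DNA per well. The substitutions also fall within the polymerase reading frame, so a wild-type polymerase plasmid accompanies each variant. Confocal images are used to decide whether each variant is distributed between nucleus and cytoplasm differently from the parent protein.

1. Mix 300 ng polymerase plasmid with 2,100 ng core plasmid for every construct. Stay below 1:5, meaning under 400 ng here, because generous complementation tends to keep core cytoplasmic and disguise nuclear variants.

2. Titrate 0, 75, 150 and 300 ng polymerase against a fixed amount of a nuclear variant, balancing with empty vector. The limit is only a working guide, so go lower if nuclear signal drops with dose.

3. Image wild type at several doses and times, because it can be nuclear early or at low expression. Use one dose, time and antibody for comparisons, and blot for comparable expression.

4. Include wells without added polymerase and, if available, with a core-deficient helper. Believe shifts whose direction agrees throughout. A cytoplasmic call must hold without any helper.

5. Classify about 500 core-positive cells per sample as mainly nuclear, mainly cytoplasmic or mixed, in three independent experiments. Code the slides so that expectations cannot sway scoring.

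6. Fractionate and blot for independent confirmation, remembering that this may miss small shifts.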